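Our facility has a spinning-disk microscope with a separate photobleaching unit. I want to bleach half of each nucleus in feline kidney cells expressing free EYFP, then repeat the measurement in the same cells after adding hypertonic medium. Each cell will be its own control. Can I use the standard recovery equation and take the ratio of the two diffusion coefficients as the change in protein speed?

Pairing and a fast camera won't remove the equation's assumptions. EYFP diffuses during the bleach, and hypertonic medium can alter the nuclear outline. Even a roughly 1.5-fold change in the formula's D can, in these cells, be matched by a constant fast D with a few percent moving slowly in one condition.

Put your effort into simulating the half-nucleus bleach with its real duration, the delay before imaging, and outlines traced before and after treatment.

Check both states, because slow pools are reported by some groups and not found by others. Fit one component and see whether early or late residuals recur on independent days. Purified EYFP in viscous solution should fit cleanly on the same instrument. If it doesn't, sort out the acquisition or model.

For a persistent, nucleus-only mismatch, start a two-component fit with 96% at 50 µm²/s and 4% at 1 µm²/s. This won't prove there are two pools, as chromatin slowing everything can look similar. If the mismatch goes, make separate paired comparisons of fast D and slow fraction. Otherwise, keep the one-component simulation.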